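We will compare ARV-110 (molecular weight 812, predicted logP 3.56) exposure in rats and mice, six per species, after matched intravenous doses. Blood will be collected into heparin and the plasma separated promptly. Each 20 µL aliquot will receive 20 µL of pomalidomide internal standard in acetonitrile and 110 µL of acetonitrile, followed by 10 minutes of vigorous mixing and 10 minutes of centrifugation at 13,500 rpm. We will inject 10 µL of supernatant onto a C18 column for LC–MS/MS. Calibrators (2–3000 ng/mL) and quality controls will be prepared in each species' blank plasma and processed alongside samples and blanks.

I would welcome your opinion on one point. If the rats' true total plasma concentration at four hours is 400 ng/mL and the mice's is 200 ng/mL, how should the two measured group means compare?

The rat mean should be about twice the mouse mean, with measured values near 400 and 200 ng/mL, allowing for ordinary assay error and variation among six animals.

A large, fairly lipophilic drug will probably be highly protein-bound, so it is reasonable to ask whether some goes down with the pellet. To distort this comparison, however, recovery would have to differ between the study samples and their own calibrators, and there is little reason to expect that. Each aliquot receives 130 µL of acetonitrile for 20 µL of plasma, or 6.5 volumes. That is ample to denature the binding proteins and release reversibly bound drug, and ten minutes of vigorous mixing gives it time to dissolve in a supernatant that is roughly 87% acetonitrile.

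Any remaining loss is shared by the calibrators, which are made in the same species' plasma and extracted alongside the samples. Even if recovery were, say, 90% in rat plasma and 75% in mouse plasma, each curve would absorb its own loss and return the correct concentration. This holds even if pomalidomide does not track the drug's recovery closely, and erratic extraction would show up in the quality controls already planned.

Both concentrations lie comfortably within the 2–3000 ng/mL range. The procedure is suitable as written, and the measured twofold difference can be read as a real difference in total plasma concentration at four hours.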